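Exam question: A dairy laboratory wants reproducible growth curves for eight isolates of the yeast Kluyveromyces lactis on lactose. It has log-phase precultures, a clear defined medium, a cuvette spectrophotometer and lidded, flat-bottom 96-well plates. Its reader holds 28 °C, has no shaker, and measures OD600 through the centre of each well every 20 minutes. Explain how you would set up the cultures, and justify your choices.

Model answer: Background cloudiness is an obvious concern in dairy work, but this medium is clear, so an ordinary blank suffices.

The important constraint is that the centre of each well must stand for an entire unstirred culture. Cells that sediment and multiply on the spot leave clumps and empty stretches if they begin far apart. A central measurement then depends on how the clumps happen to be placed, however accurately the cells were counted.

This occurs with sparse baker's yeast, and should be suspected for K. lactis, which also settles. A thousand founders might seem ample, with only 3% sampling error, yet their microcolonies could give conflicting curves and probably low readings. Chance differences might then be credited to lactose use.

I would therefore choose the inoculum to produce a continuous settled lawn. For baker's yeast, this means log-phase cells at about OD600 0.01 in 200 µL, whereas 0.001 or below is suspect. As these values may not transfer exactly, I would measure the precultures in the cuvette instrument and prepare a pilot at 0.003, 0.01 and 0.03, with four 200 µL wells per isolate at each density.

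After about a day, I would compare the curves and view the well bottoms. Discrete colonies would call for more cells, and mounds for more volume or fewer reads. The final comparison would use the lowest density at which every isolate gives an even lawn and replicates that overlay.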